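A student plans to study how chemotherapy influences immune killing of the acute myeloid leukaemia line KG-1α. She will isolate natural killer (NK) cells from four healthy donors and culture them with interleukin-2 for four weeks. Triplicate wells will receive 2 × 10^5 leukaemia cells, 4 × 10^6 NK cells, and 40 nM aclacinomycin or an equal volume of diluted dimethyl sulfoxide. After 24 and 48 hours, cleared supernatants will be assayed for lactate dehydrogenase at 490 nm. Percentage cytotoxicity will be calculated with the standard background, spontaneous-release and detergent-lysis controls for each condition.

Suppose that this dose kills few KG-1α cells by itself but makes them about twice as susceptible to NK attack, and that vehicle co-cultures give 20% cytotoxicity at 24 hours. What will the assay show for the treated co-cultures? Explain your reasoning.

The treated co-cultures should show roughly 35–40% cytotoxicity at 24 hours, compared with 20% for vehicle.

Lactate dehydrogenase escapes when cells lose membrane integrity, so the corrected signal tracks the fraction of leukaemia cells lysed. The drug kills few targets alone, and the increase therefore comes from greater NK killing. Doubling the fraction killed gives 40%. If it is the killing rate that doubles, survival falls from 0.80 to 0.80 squared, or 0.64, giving 36% cytotoxicity.

The NK cells are also exposed to aclacinomycin, and since they outnumber the targets twenty to one, it is worth asking whether their death could distort the result. The drug would have to disable a substantial share of them, or release enzyme that the controls miss. However, 40 nM is a low dose that barely kills the dividing leukaemia cells, and there is little reason to expect NK cells to fare much worse within a day. The spontaneous-release controls are also run for each condition, so any extra leakage from drug-treated NK cells is subtracted. A small loss of effectors would leave them in large excess and would not erase a twofold sensitisation.

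By 48 hours, cumulative killing will probably be higher in both groups, with the treated wells still ahead, although the ratio should narrow as surviving targets become scarcer.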